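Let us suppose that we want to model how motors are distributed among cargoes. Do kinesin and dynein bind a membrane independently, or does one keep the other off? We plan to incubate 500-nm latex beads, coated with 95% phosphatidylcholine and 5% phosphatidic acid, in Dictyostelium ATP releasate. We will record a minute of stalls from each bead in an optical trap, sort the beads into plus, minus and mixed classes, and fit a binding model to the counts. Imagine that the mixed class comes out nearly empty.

You would be tempted to conclude that the motors compete for the membrane. But look at what went into those counts. Each bead met the microtubule once. Beads of this kind usually pull in one direction throughout a placement, and many pull in the other after you release them and put them back. Your nearly empty class is missing beads that carry both motors, and the model would turn that undercount into exclusive binding.

Why does one placement hide a motor? Perhaps only a small patch of the surface reaches the track. Perhaps the team that engages first keeps its rival from engaging. In either case, you collect the data the same way.

Start with washed beads, so that soluble motors are not available to join between recordings. Record a bead's direction on a polarity-labeled microtubule. Now lift it away from the microtubule and the coverslip. Turn the trap off for a moment, and catch the same bead again. After a few seconds, bring it back to the same microtubule and record once more. With Dictyostelium motors, expect about one bead in four to reveal the opposite activity. Every one of those belongs in the mixed class.

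What about the others? They may carry both types too, so give them further placements. Your trial is the placement, and twenty stalls in one placement still count once. Whether successive placements are independent is untested, so do not treat them as coin tosses to calculate exactly how many mixed beads you missed.

Keep the first recordings, since they tell you how often the population moves each way. For the binding question, however, rebuild the classes from all the placements, and give the model the fraction seen pulling both ways as a lower bound on the fraction carrying both motors.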